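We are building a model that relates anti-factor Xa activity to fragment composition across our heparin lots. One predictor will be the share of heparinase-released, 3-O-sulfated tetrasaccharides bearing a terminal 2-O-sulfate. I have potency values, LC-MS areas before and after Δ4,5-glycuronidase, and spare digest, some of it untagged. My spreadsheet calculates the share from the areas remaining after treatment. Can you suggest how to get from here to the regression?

Fitting now could credit 2-O-sulfation with effects of other structural features, because glycuronidase leaves many 3-O-sulfated tetrasaccharides intact despite an unsulfated 2-position.

Rebuild the predictor first. Expose spare digest to Δ4,5 2-O-sulfatase by itself, and identify which peaks give way to products that elute differently and weigh 79.96 Da less. Verify each in untagged material against references: that sulfate shortens the wavelength of maximum absorbance, around 232 nm, by approximately 2 nm. Divide the confirmed area by the total 3-O-sulfated tetrasaccharide area, then fit with and without any doubtful peaks.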